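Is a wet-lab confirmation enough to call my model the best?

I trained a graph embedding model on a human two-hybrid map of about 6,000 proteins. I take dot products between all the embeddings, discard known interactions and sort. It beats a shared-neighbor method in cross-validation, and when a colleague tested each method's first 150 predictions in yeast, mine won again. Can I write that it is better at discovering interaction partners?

Best answer: First count how many of your 150 have the same protein in both columns. Dot products can score a vector highly against itself, while your competitor may skip those pairs. Homodimers can be tens of times more common per candidate than other interactions. They are real, so testing in yeast preserves that advantage.

Estimate it by dividing S/N by E/[N(N−1)/2], where N counts proteins, S self-interactions and E the other interactions.

Then do the decisive comparison. For both methods, exclude self-pairs and training pairs, remove self-interactions from the held-out answers, take a new top 150, and recompute precision and area under the precision-recall curve. Assess self-pairs on their own against random and degree-ranked self-pairs.

Split your colleague's results by pair type too. Give positives/(positives + negatives) with counts and confidence intervals, listing autoactivators and failed tests apart. If few pairs of different proteins were tested, your reranked list still needs testing.

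Make your claim if the lead survives. If it vanishes, you have a homodimer predictor, which may be useful too.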